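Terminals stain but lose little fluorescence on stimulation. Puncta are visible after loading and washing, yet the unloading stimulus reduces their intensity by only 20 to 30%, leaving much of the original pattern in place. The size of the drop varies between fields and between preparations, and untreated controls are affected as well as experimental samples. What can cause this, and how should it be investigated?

Most likely, much of the fluorescence is outside recycling vesicles, on surface membranes, debris or endosomes. The next possibility is that the unloading stimulus is too weak or reaches fields unevenly.

To distinguish them, follow the usual stimulus with two or three one-minute applications of 50 to 90 mM potassium, substituted for sodium, with 2 mM calcium. A large further drop points to stimulation, so check electrode position, current and calcium, and try 900 to 1,200 pulses at 10 Hz. Little further loss suggests trapped dye. Confirm this by staining a sister preparation without stimulation in calcium-free solution, where any puncta are largely background.

For background, shorten dye exposure to one or two minutes, reduce the concentration, and wash for ten minutes in low calcium, including a minute or two of 1 mM ADVASEP-7. Glutamate receptor blockers limit spontaneous unloading during the wash. If you load with high potassium, try a moderate electrical train, since strong stimulation sends dye into endosomes that unload poorly.

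If unloading stays slow, dye may be retrieved before it escapes the membrane, especially FM4-64. This may not apply in every preparation, so test it by keeping 1 mM ADVASEP-7 flowing during stimulation. Faster loss implicates clearance, which is probably adequate once the faster-dissociating FM2-10 unloads no faster.

Should these tests be uninformative, suspect photodamage or unhealthy cells. Compare a previously unilluminated field, reduce the light, and try a fresh preparation.

Subtract local background before calculating percentages, and normalize kinetics to the fluorescence lost after exhaustive stimulation. Get the controls unloading consistently before comparing treatments.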